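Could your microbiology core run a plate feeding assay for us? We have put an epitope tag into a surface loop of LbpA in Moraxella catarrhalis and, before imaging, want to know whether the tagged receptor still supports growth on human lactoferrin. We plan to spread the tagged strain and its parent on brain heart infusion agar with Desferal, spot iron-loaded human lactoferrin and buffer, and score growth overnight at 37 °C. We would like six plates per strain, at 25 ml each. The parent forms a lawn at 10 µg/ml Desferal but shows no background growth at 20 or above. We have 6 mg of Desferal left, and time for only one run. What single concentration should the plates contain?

Twelve plates at 25 ml require 300 ml of agar, and 6 mg of Desferal in that volume gives exactly 20 µg/ml. That is also the lowest concentration at which you have seen the parent's background disappear, so the question is whether there is a good reason to sacrifice plates for more chelator.

Going lower to spare material would be a poor gamble. The parent forms a lawn at 10, and you do not know where between 10 and 20 suppression begins. Going higher would add some margin, but your observations already show that 20 works, and you would lose replicates in your only run.

The tagged strain has not been titrated, but a change in an LbpA surface loop should affect lactoferrin use, with little reason to improve iron scavenging from plain agar. I would therefore expect the same background threshold. Nor should Desferal feed either strain or strip enough iron from lactoferrin overnight at neutral pH to defeat the assay. The parent's response will show whether feeding worked, while the buffer spots will reveal any unexpected background.

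The lactoferrin spot could bring in loose iron left over from loading, which the buffer spot would lack. Enough of that could saturate the chelator locally and make a defective receptor look functional. It is better dealt with in the protein preparation than by a modest increase in Desferal. Differences in medium could also shift the threshold, although there is no reason to expect that if the ingredients stay the same.

I would pour all twelve plates at 20 µg/ml, adding the entire 6 mg to one 300 ml batch of cooled agar. Use the same medium lot as in your titration, and desalt the lactoferrin if unbound iron has not already been removed. I am quite confident this will give a clean background and a readable answer on whether the tagged receptor supports growth.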